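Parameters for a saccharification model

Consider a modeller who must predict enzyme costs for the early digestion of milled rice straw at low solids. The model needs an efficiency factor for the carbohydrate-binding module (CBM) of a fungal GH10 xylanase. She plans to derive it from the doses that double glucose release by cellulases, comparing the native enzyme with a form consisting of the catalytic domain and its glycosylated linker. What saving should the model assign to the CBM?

Her factor could overstate the saving over a bare catalytic domain about fourfold. A residual linker can itself impair performance, more likely by adsorbing nonspecifically to straw than by physically blocking access. Because laboratories obtain differing results, the correction must be measured locally.

She should titrate native, linker-bearing and bare forms on her straw and find the molar doses giving equal glucose. Bare divided by native measures the net gain from CBM plus linker, while linker-bearing divided by bare measures the residual linker's apparent cost. She should enter these as separate parameters.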